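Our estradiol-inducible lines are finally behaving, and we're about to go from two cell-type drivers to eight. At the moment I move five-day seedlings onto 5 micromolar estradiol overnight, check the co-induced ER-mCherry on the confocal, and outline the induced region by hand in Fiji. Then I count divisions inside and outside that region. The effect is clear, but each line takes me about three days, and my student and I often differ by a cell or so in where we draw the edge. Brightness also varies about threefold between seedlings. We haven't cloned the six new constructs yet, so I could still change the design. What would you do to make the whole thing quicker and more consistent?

I'd swap the ER-mCherry for a nuclear marker, such as H2B-mScarlet-I, and have software call each cell positive or negative. Nuclei are easy to segment, whereas ER from adjacent cells is hard to separate. ER-mCherry can also yield some free protein that moves through plasmodesmata, which may be blurring your edge. The histone fusion stays in its own cell and shows mitotic figures.

- Build one backbone containing the inducible effector and marker, with a slot for the driver. Add seed fluorescence selection and a constitutive membrane marker in another colour.
- Segment cells with Cellpose or PlantSeg, then measure nuclear signal in batches.
- Subtract background and normalise to each seedling's brightest nuclei, which handles the threefold variation. Fix one cutoff, perhaps 20% to start, and check that halving or doubling it leaves your conclusion intact.
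- Report divisions per cell, by cell distance from the boundary, so one ambiguous row can't decide the result.
- Keep induction time constant, include mock controls, and choose single-locus lines. Record raw brightness too, as a rough measure of dose.

Daughters inherit H2B, so it marks cells that were induced as well as those still expressing. That should be fine overnight.

Before cloning all six, try the design with one existing driver against your hand counts. If you'd rather keep the current construct, first image the dim edge cells at high magnification. Count only those with an ER network and a ring around a dark nucleus as induced, since cells with just a nuclear and cytoplasmic glow are probably receiving mobile protein. Then fix and clear with ClearSee, stain walls with SR2200, and apply the same analysis to mean mCherry per cell, checking its calls against the ER pattern.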